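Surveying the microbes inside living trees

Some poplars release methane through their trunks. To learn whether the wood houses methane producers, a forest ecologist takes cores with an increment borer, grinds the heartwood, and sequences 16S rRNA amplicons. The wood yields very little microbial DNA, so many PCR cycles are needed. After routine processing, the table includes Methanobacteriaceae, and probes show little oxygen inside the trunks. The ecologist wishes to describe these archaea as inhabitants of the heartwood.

Such a description requires more than screening against published contaminant genera. Those catalogs grew out of research on bacteria and overlook the methanogens and other archaea that sometimes emerge from blank extractions. An introduced sequence can thus survive screening and suit the habitat perfectly.

Collect a rinse of the cleaned borer, carry empty tubes through grinding and extraction, and include no-template reactions. Most importantly, amplify all of these with the primers that revealed the archaea, and sequence them whether or not a product is visible. Before removing anything, compare the read counts and occurrence of each exact variant in wood and controls. Check shared variants for transfer from strongly positive samples, and confirm important ones by separate extraction or culture.

Treat variants found repeatedly in wood but absent from controls as probable inhabitants, and those similarly represented in both as possible contaminants. Without controls, state that their origin is undetermined. The detection may well be genuine, but too little is known about methanogens in blanks for any percentage to guarantee it.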